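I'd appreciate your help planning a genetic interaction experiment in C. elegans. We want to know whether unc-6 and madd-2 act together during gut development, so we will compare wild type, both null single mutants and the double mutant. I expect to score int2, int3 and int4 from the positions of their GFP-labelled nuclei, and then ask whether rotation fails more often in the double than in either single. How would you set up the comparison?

Change the readout first, because your test depends on the single-mutant baselines. Both mutants can have dorsal and ventral nuclei in rings that rotated defectively, though no number has been put on this. Judged by membranes, almost no embryos of either genotype complete all three rings. That leaves the double almost no room to look worse on an all-or-none score.

1. Put the same membrane reporter into all four strains. Mount embryos uncompressed, match their stages within 393–441 minutes, and allow for muscle activity from about 409 minutes.

2. Plan a single high-resolution confocal stack for each embryo, because an mCherry membrane reporter needs intense light.

3. Code the files and score each ring's cell boundaries against the dorsal and ventral midlines in transverse projections. Keep the results for each ring separate.

4. Check the wild type. Around four in five should finish all three rings, with the originally right cells roughly centred under the dorsal midline and the left cells over the ventral one.

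5. Make lower-intensity movies starting before rotation. You should be able to follow every left and right cell throughout, and see wild-type int2 consistently turn clockwise from the front. Expect full int2 rotation in roughly a third of single mutants, usually counterclockwise.

6. Compare genotypes for extent and for direction separately. The remaining int2 rotation gives you somewhere to look for enhancement.

Why would nuclei look right in a defective ring? Most likely they can reach their usual positions without the whole ring completing its turn. That explanation is unproven, and mounting, staging or scoring criteria could account for some of the gap.

Build the interaction test on ring-by-ring membrane scores and direction, and don't infer a shared pathway merely because all three mutant strains nearly always fail overall.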